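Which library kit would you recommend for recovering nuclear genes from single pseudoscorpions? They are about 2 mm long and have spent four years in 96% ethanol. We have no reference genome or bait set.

I'd try Takara's SMART-Seq Stranded kit. RNA can survive years in strong ethanol, even at room temperature, and transcripts can give you thousands of coding sequences without a reference or baits. The kit takes tiny inputs, and random priming tolerates fragmentation.

What works for spiders is less certain for pseudoscorpions, so pilot three whole animals, photographing them first and keeping others as vouchers. Blot dry, grind over liquid nitrogen and extract with TRIzol plus glycogen carrier, or AllPrep Micro for both RNA and DNA. Check the DNase-treated RNA on a Pico chip, looking for at least 30% above 200 nucleotides. The kit's rRNA depletion is designed for mammals, so allow about 50 million read pairs each, then assemble with Trinity, screen out prey and microbes, and check with BUSCO.

If the RNA is repeatedly poor, use NEBNext Ultra II on the DNA and enrich with the commercially available Arachnida UCE baits. That is also the better route for many specimens, typically giving a few hundred loci.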